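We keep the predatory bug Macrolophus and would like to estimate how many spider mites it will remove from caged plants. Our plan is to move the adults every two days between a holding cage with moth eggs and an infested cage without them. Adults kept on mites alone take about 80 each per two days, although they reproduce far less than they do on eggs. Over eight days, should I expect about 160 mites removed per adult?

Consumption measured on a poor food alone is the consumption of a chronically hungry predator. An adult that regularly refuels on moth eggs may pass a short gap on reserves and leave most inferior prey untouched, even when it has no alternative. Your large difference in reproduction makes this a real possibility.

Estimate removal as r × B × n, where B is the mite-only rate, n is the number of mite periods, and r is the share of that rate retained under alternation. Trying r = 0.3 gives 0.3 × 80 × 2, or about 50 mites per adult. That is around 15% of what eight uninterrupted days on mites would give.

This starting value is borrowed from limited evidence on Orius, so measure it afresh for Macrolophus, which also feeds on plants. Give alternating and mite-only adults equal, surplus numbers for several cycles. Count mites at each transfer, note dead bugs, and correct against predator-free plants. Divide the alternating rate per mite period by the mite-only rate to obtain your own r.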